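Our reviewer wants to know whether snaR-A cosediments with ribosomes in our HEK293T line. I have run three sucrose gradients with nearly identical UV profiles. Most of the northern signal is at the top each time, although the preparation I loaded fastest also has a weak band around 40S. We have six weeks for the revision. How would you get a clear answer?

A band that depends on speed suggests a complex decaying during handling, so more native gradients are unlikely to settle this. Stabilize it inside the cells, bearing in mind that standard low-dose cross-linking may be far too weak.

1. After cycloheximide, fix parallel cultures for 10 minutes at room temperature with 0, 0.5, 1, 2 and 3% methanol-free formaldehyde. I would expect to land near 2%, though experience across RNAs is limited.
2. Quench with 100 mM glycine, wash in cold PBS and add hypotonic buffer with detergents.
3. Give five 10-second sonication pulses on ice. Heavily fixed cells lyse poorly otherwise, and the polysomes will persist.
4. Clear, filter and fractionate. Digest with proteinase K in sarkosyl buffer, an hour at 42°C and an hour at 55°C, before extracting RNA.
5. Calculate snaR-A in the 40S-through-polysome region over total snaR-A. Keep the dose where gains cease, or the highest compatible with good lysis, even with blunter peaks.

Show the reviewer that eIF3 still centers on 40S and an unrelated RNA stays put, and add an unfixed pull-down. Present the percentage as cosedimentation, since it cannot give absolute occupancy.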